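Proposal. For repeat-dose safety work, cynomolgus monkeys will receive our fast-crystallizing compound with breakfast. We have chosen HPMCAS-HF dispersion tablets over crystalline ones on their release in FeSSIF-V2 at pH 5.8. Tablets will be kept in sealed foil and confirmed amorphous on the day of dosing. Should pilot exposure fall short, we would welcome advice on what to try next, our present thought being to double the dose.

Review. Crystallization in storage is the obvious suspect, but your check on the day of dosing covers it.

My concern is that two unlike products were ranked at a single setting. Such a contest favours whichever works best near that setting, and the order can flip elsewhere. Neuroscientists meet this when comparing activity patterns in recorded and simulated brain cells: keeping the busiest moments favours the recordings, while sampling at random favours simple simulations.

Your setting is pH, and it suits the enteric polymer. A fed monkey's intestine reportedly spans about pH 5–6, so the dispersion may have been overrated, and a doubled dose would face the same conditions.

Good release at 5.8 can conceal a steep fall at 5.0–5.5, where HPMCAS-HF barely dissolves, probably leaving the drug time to crystallize in the wet matrix. Before changing the dose, run both tablets in triplicate in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, for five hours at 75 rpm. Load at least twice the crystalline solubility, and examine the residues by X-ray diffraction. If the dispersion reaches only crystalline solubility at the acidic end and leaves crystals, take that as a warning of lower, much later exposure with food, and test it in a fed/fasted crossover sampled to 48 hours.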